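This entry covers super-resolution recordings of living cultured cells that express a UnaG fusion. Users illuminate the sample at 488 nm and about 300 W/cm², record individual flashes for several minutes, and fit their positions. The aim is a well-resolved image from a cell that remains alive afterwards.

UnaG switches off by photo-oxidation, yet keeps blinking under oxygen scavenging, with about fivefold longer events that yield more photons.

1. Prepare phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8, to counter enzyme-generated acid.
2. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin. This sustains blinking and protects cells, whereas aerated medium risks dim events and frozen cells.
3. Limit illumination to 15 minutes, restore growth medium and check intracellular movement, because survival evidence covers only Cos7 cells.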